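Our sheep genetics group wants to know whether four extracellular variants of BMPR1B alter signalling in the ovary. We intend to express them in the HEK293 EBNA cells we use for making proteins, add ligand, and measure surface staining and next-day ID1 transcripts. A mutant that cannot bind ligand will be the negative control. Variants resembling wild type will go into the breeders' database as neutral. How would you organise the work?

A quick "neutral" entry could mislabel an impaired receptor. A BMP receptor variant can pass in production cells and fail a reporter assay elsewhere, even while a severe binding mutant fails properly in both. That hasn't been shown for sheep BMPR1B, but it is reason to check before breeders rely on you.

Run EBNA beside a BMP-responsive ovarian granulosa line at three receptor DNA doses. Give both the same serum, ligand treatment, schedule and BRE-luciferase readout, so that a difference of assay cannot pose as a difference of host. Include wild type, empty vector and your binding mutant in triplicate. Normalise to cotransfected β-galactosidase, and score each host and dose as (variant − empty vector)/(wild type − empty vector).

Believe the granulosa result when EBNA alone passes a variant at all doses. When less DNA or the shared protocol uncovers a defect in EBNA, switch to those conditions. For variants that pass in both while the binding mutant fails, enter "no defect detected" and record the conditions.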